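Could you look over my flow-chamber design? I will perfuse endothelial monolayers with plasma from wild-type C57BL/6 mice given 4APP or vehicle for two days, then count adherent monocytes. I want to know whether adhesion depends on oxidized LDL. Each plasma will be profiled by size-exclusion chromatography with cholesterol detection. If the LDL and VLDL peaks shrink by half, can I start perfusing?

LDL isolated from such 4APP-treated mice carries almost twofold more oxidation per unit of protein, so halved cholesterol appears to leave total oxidized LDL about the same. Your detector misses that offset.

Try qualifying the plasmas by oxidized LDL per microliter first. Protect them with antioxidant, dilute matching volumes identically into the linear range, capture apolipoprotein B, and detect oxidized phospholipids with E06. Skip protein normalization. A decline from vehicle clearly smaller than the cholesterol decline means your peaks exaggerate the depletion. Book the flow chamber after you have read that plate.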